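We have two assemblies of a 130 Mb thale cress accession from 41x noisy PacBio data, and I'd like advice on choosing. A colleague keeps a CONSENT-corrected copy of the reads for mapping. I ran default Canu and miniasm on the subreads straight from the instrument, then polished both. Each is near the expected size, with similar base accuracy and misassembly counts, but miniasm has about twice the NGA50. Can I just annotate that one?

Most people would take the more contiguous of two equally accurate assemblies, and here that is right. A low Canu score can be misleading when CONSENT output has replaced its built-in correction, which can badly fragment and shorten the assembly. Your runs both began with the instrument's subreads, so Canu did its own correction and your colleague's copy played no part. Miniasm can legitimately come out ahead on real data. You have already polished it and checked size, accuracy and misassemblies, so go ahead with repeat masking and annotation.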